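Measuring cell patches in developing fly wings is meant to show how badly slow-growing cells lose to their neighbours. For unknown reasons, the losers occupy more tissue in females. An unsexed batch that happens to be mostly female can therefore imitate a successful treatment.

Blood-separating strips have a comparable weakness. Protein recovery peaks, also without explanation, next to the red cells, so a piece cut there reads higher than one cut farther along. With either method, drawing on a different part changes the number reported for the whole.

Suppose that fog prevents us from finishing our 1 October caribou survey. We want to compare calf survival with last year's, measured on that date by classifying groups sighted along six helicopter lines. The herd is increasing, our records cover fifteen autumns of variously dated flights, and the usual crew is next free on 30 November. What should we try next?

Fixed lines do not fix which animals are seen, and a sample whose makeup changes can create a trend. Cows with and without calves are our two sexes of fly, and the flight date is our position on the strip. Unlike larvae, though, the cows cannot be analysed by type, because their proportion is the very thing we want. We must control position instead.

Observed ratios can go up during autumn although calves are being lost, possibly because mothers return to visible groups late. On limited evidence, sixty days might add roughly 3 to 19 calves per 100 cows, with growing herds toward the top. A November replacement could hide a bad year, so take it only with these steps.

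1. Fit ratio = intercept + b × day + c × year to records from growth years, checking that date and year are separable.
2. Subtract 60 × b from the November ratio.
3. Repeat with each confidence limit of b, significant or not, and include sampling error.
4. If timing and sampling could account for the difference, record that a survival change is not established.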